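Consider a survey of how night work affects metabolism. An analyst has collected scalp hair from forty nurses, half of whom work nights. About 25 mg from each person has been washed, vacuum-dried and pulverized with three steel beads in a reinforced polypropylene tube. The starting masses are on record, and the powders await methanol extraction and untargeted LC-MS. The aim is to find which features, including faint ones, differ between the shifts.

Each chromatogram records whatever the methanol dissolves, from container as well as hair. Steel beads scratch even reinforced tubes, and solvent then extracts plastic contaminants that can suppress analyte signals. Blank filtering cannot restore those signals.

Therefore, move the dry powder, without beads, into a clean, tared tube and weigh it before adding methanol. Neither scrape nor rinse the milling tube. Correct for losses by dividing each feature's intensity by the transferred mass.

Evidence on the size of the benefit is limited, so compare milled blanks prepared with and without transfer.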